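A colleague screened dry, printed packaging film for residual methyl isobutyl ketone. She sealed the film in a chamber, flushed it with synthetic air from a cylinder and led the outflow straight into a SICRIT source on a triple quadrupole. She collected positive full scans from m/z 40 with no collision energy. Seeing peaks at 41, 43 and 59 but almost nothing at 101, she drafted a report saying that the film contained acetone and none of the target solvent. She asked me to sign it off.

The report should wait, because the target solvent could itself produce those peaks. Her reading assumes gentle protonation, which needs water. In cylinder air, the main proton donor can be m/z 29, probably N₂H⁺. Nitrogen's proton affinity is 494 kJ/mol and a small ketone's is 810–840, so the transfer deposits up to about 350 kJ/mol. Hardly any MH⁺ survives, and branched ketones can yield 59, 43 and 41. Searching for an NO⁺ adduct is unlikely to rescue the result.

She should extend a blank scan down to m/z 10 and look for 29 alongside 30 and 32. Next she should repeat the screen with roughly three quarters of the gas bubbled through pure water, after eight minutes or more of equilibration. If 101 appears as the small ions fade, they were probably fragments.

Since only a few ketones have been characterised this way, she should also run an authentic standard. Fragmenting its humid-gas MH⁺ in argon at around 20 V should reproduce the main peaks of its dry full scan.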